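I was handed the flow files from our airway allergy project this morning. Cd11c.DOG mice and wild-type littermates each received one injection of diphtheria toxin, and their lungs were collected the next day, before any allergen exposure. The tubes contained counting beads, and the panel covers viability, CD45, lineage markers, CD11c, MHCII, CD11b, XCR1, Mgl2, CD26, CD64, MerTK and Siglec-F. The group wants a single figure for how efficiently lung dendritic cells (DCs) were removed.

My first question is whether a total DC count can give that figure honestly. It can fail when toxin is given for days during ongoing lung inflammation. CD64+ inflammatory DCs can then exceed control numbers and fill the gap left by conventional DCs, so that neither the MHCII+CD11c+ gate nor the CD11b+ DC gate shrinks. With such samples I would have to judge success on XCR1+ cDC1s and Mgl2+ cDC2s separately.

These lungs, though, were taken a day after one dose, from mice that had never been challenged. There was no ongoing inflammation to supply a large opposing population. The ordinary total will answer the question, and I will proceed as usual.

1. I will gate live, single CD45+ cells and remove lineage-positive events.
2. I will exclude macrophages using MerTK with CD64, and Siglec-F with CD11c. Alveolar macrophages are rich in CD11c and also sensitive to the treatment, so leaving them in would distort the estimate.
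3. I will draw the MHCII+CD11c+ gate on the wild-type samples and apply it unchanged to every file. Those animals also received toxin, which makes them the right comparison.
4. I will calculate cells per lung as (DC events / bead events) × beads added, divided by the fraction of the lung that was stained.
5. I will report efficiency as 1 − (mean transgenic count / mean wild-type count), and plot each mouse so that any missed injection stands out.

I expect a clear drop. If the total has not moved, I will take that as a sign of poor depletion and check genotypes, dosing records and reagent storage. My report will give the total DC reduction and state that it applies to unchallenged lung one day after a single dose.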